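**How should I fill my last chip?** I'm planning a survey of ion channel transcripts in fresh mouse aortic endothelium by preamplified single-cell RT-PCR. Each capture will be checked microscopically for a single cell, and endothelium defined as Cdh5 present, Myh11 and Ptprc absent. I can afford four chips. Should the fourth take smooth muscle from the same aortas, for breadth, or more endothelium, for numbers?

**Best answer.** Most people would warn about doublets, but your microscopy already addresses the obvious ones.

Look instead at the word "absent". A criterion with no tolerance rejects every real case that differs slightly from the ideal, however many you collect. Brain imagers lose real cortex that way when EEG equipment dims it below their software's fixed brightness threshold.

Your equivalent is faint Myh11, which every aortic endothelial cell can carry. The evidence is limited and the source unresolved, but four endothelial chips could leave nothing to survey.

Run the smooth muscle, and use it to judge Myh11 by level. Try a cutoff halfway between the two groups' median Cts, as long as it sits in a clear gap. Keep Cdh5-positive cells with higher Cts or no Myh11, flagging overlaps. Confirm that they generally express Gpr116 and Eltd1, with little or none of the muscle genes Lgr6 and Mrgprf.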